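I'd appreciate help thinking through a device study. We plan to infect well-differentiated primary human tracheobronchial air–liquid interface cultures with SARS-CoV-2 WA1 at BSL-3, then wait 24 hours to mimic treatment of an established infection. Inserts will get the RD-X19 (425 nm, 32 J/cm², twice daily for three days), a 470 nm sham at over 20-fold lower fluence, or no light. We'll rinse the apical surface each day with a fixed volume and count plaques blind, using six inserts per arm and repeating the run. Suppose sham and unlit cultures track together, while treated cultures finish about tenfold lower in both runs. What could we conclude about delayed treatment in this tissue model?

Let's start with what our comparison cancels. All arms share the infection, the 24-hour delay and the daily rinses, so washing virus away can't explain the gap. Agreement between sham and unlit cultures also tells us that handling and dim light do little. What remains is the full 425 nm exposure and whatever it does to the tissue.

Could we simply be killing the host cells? Blue light can cause oxidative injury, and our weak sham wouldn't reproduce that. But for cell loss alone to give a tenfold drop, we would need to lose roughly 90% of the producing cells, assuming that yield follows cell number. That would probably mean conspicuous loss of ciliary beating, shedding or leakage. Visible light is far less damaging than ultraviolet, and destruction on that scale seems unlikely in differentiated epithelium receiving separated 32 J/cm² doses. Mild stress is more plausible, but a small loss of cells wouldn't explain our result. Viability, barrier resistance and histology on illuminated inserts would document this and support any claim about tolerability.

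Heat doesn't cancel either, because the sham delivers much less energy. However, thin, nearly transparent tissue absorbs only a small part of the light. We would need substantial or sustained warming to suppress output by 90%, and brief warming twice daily is unlikely to do that.

We can therefore conclude that this regimen, begun 24 hours after infection, reproducibly lowers infectious apical WA1 yield by about one log, or 90%, at the end of treatment. An antiviral effect on established infection in this model is the likeliest reading. The plaque counts don't tell us whether light inactivates released virus or reduces its production, and because wavelength and fluence both differ, we can't claim wavelength specificity. Clearance and clinical benefit would need their own evidence.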